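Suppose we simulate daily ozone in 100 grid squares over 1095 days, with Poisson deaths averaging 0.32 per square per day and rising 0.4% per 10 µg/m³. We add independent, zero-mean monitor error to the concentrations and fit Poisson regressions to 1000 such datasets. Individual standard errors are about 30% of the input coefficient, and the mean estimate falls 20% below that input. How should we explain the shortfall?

The comparison is between a coefficient that generated deaths from true ozone and a coefficient fitted to ozone plus noise. Because the added error averages zero, it might be expected to cancel. It does cancel in the mean concentration, but a slope depends on covariance divided by variance. Independent error adds to the exposure variance without adding any covariance with deaths. Days with the highest readings tend to have been overmeasured, and those with the lowest undermeasured, so the same mortality difference is spread across a wider apparent range. Every dataset is pulled in the same direction.

Chance is another possible explanation, since a 20% shortfall is smaller than the 30% standard error of an individual fit. The relevant uncertainty, however, is that of the mean of 1000 independent fits, which is 30%/√1000, or about 0.95% of the input. The shortfall is about 21 of these standard errors. The actual scatter between fits would have to be roughly ten times the reported standard errors for chance to become credible.

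The sparse counts could also introduce small-sample bias that the generating coefficient does not have. Yet each dataset contains about 100 × 1095 × 0.32, or 35,000, deaths, which makes that bias negligible. The effect is also weak enough for the Poisson model to behave almost linearly over the ozone range.

The shortfall should therefore be explained as attenuation from classical measurement error, also called regression dilution. The expected slope is approximately the true slope multiplied by true variance divided by the sum of true and error variances. A factor of 0.80 implies an error variance about a quarter of the true ozone variance remaining after any adjustment, or an error standard deviation about half as large. The fitted effect is thus about 0.32% per 10 µg/m³ instead of 0.40%, and more simulations would only measure that bias more precisely.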